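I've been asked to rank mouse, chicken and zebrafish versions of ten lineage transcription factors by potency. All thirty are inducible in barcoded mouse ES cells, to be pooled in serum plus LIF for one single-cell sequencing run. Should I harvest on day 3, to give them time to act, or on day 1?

I'd be ranking from one snapshot, and the culture keeps changing until I take it. Delay can wear away initial differences unevenly. Yeast mutants held in meiotic arrest do this: some regain chromosome pairing, probably by accumulating DNA breaks, while others barely improve, and the ranking shifts.

My mechanism would be different, since differentiating cells lose ground to undifferentiated neighbours. But equal waiting still wouldn't be fair. The strongest version could leave so few cells that I'd rank it below a modest one.

Day 1, then. In serum plus LIF, potent factors transform expression within 12–24 hours, and reduced division and increased death selectively deplete their cells by day 3. I'll harvest at about 24 hours, list cell counts beside scores, and retest sparse lines individually.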